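At the 70-kilodalton mark on a protein blot, one antibody draws a convincing band, just where the short form of the protein RUFY1 ought to be. In HeLa cells it is an impostor, persisting when RUFY1 production is turned down. Any method that sorts molecules by size invites this mistake, because a stranger of the right dimensions looks like the expected guest.

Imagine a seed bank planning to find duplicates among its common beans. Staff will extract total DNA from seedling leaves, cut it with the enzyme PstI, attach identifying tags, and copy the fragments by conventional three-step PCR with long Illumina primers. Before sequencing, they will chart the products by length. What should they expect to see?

That chart, like the blot, will show size and leave identity to assumption. Beside a broad hump of useful fragments may stand a spike at about 90 base pairs. Most people would take it for primers copying one another, and would fuss over reagents while the useful fragments kept losing out.

The likely impostor in beans happens to be a product of mitochondrial DNA, which the primers apparently grip through partial matches. Staff can suppress it at two points. Treating ground leaf with 0.5% Triton X-100, a detergent, opens the mitochondria, so that a gentle spin collects nuclei and leaves much of the unwanted DNA behind. Then two-step PCR, alternating 95°C and 72°C, should keep loosely matched primers from holding on. Checked before any size selection, the spike should dwindle and the hump remain.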